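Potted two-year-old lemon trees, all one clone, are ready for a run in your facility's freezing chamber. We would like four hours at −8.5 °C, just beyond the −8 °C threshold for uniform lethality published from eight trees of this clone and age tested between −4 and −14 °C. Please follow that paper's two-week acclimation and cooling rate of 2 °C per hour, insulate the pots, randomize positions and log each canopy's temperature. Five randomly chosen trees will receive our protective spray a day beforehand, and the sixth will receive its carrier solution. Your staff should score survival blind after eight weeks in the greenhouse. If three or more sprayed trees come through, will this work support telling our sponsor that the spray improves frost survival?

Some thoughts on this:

The staff will record six trees as alive or dead. Could that score mislead? Frozen citrus can drop its leaves and later resprout, but eight weeks in a greenhouse should separate defoliation from death, and the scoring is blind. Could a survivor simply have sat in a warm spot? Half a degree is a thin margin, but the canopy logs would reveal that, and randomized positions prevent systematic favoritism.

So I can believe that a survivor endured the cold. How do I know it would have died without the spray? That rests on one carrier tree and the −8 °C threshold. The threshold came from eight trees spread over ten degrees, so probably only one or two were tested near that temperature. Deaths at −14 °C say little about −8.5 °C. If true survival near the threshold were 40%, two trees would both die 36% of the time. Matching the clone, age and acclimation makes the estimate relevant, but cannot make it more precise.

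Would that uncertainty matter here? With 40% survival and a useless spray, three or more of five trees would live about 32% of the time. Can the carrier tree rescue the comparison? Suppose it dies and three sprayed trees live. With three deaths among six trees, the chance that the control is among them by random assignment alone is one half. Even if all five sprayed trees live, the chance that the only death falls on the control is one in six. Splitting the trees three and three would reach one in twenty, but only with a perfect outcome.

I am confident that three survivors would not support the claim to the sponsor, because the risk that unsprayed trees also survive this freeze remains substantial. I would hold the run until there are enough trees to randomize about ten to spray and ten to carrier, which could reveal a large benefit, and base the claim on that direct comparison.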